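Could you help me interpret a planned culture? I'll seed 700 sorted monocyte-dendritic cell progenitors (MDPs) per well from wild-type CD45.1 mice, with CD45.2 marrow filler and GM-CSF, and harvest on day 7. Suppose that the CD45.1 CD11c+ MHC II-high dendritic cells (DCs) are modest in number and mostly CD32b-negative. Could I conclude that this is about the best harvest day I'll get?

Most people would worry about counting filler-derived DCs, but your CD45.1 gate excludes them.

You are also judging capacity from one look on a conventional day. That misleads when the cells are slower than those for which the day was chosen, because unfinished development gets recorded as none. It happens with granulocyte-monocyte progenitors, whose mainly CD32b-positive DCs peak after the second week and call for a three-week culture.

Your starting cells are normal MDPs, however, the very population that the standard harvest captures. Their DCs peak by about day 7 and are mostly CD32b-negative then, so your conclusion would be reasonable. Replace half the medium on day 3 or 4, pipette off the loose cells gently on day 7, and count as planned.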